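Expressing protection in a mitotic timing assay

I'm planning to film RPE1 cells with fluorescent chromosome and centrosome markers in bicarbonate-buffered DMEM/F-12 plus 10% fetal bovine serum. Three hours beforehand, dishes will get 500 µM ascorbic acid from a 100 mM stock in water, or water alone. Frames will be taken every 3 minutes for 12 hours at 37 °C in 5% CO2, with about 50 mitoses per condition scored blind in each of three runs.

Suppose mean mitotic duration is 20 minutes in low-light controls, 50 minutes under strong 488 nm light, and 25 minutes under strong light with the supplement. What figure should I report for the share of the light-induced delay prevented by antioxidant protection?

The usual calculation assumes that the supplement leaves both the light dose and the underlying pace of mitosis alone. Ascorbate does not absorb appreciably at 488 nm, so it cannot simply shade the cells. You are adding it as a free acid, though, so pH deserves a thought. Against roughly 14 to 29 mM bicarbonate, 0.5 mM acid should shift pH by only about 0.01 to 0.02 units after three hours of CO2 equilibration. That is far too little to halve mitotic duration.

Ascorbate is also less stable than a typical drug, particularly in DMEM/F-12, whose iron and copper promote its oxidation and some peroxide formation. Pyruvate in the usual formulation and the cells themselves remove peroxide, while preincubation lets cells accumulate the vitamin. Decay could weaken protection late in the film, but that would reduce the benefit you observe and would not explain away the rescue.

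Finally, ascorbate might shorten mitosis regardless of illumination. A 20-minute mitosis is already normal for RPE1, leaving little room for acceleration. Even a two-minute reduction in baseline would only bring the estimate down to about 77%. A supplemented low-light dish would measure this, but no plausible baseline shift accounts for 25 minutes.

Report about 83%, calculated as (50 − 25)/(50 − 20). Ascorbic acid prevented 25 of the 30 minutes of light-induced delay under these imaging conditions, and antioxidant protection is the reasonable interpretation.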